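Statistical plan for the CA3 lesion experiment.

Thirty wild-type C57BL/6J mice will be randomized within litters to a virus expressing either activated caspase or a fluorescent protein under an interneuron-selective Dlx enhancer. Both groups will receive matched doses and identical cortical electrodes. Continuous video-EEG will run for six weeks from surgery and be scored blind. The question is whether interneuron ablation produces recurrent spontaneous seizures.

Genotype confounds such experiments when only the ablated group carries a driver allele such as Vgat-FlpO, whose carriers may seize after surgery alone. Here, every mouse is wild type and the virus supplies the targeting, so no driver controls are needed. Randomization and matched surgery support the ordinary comparison between groups. We will compare seizure counts per mouse by negative binomial regression, with log recording time as an offset, and report the rate ratio, its confidence interval and weekly rates. A sustained excess will be attributed to the ablation treatment.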